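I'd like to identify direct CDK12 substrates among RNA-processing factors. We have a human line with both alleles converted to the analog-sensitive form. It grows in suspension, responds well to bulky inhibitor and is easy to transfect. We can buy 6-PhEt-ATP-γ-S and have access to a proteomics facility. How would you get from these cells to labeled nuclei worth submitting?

Start with what the line has actually proved: that its enzyme can be stopped. You will be asking that enzyme to mark enough molecules for an instrument to find. Yield in any such reaction depends on the supply of catalyst and of unmodified targets, and a response to inhibitor measures neither.

Here the catalyst is whatever CDK12 two alleles provide, and the targets come from living cells, where they may already have been phosphorylated. It isn't known which limit matters, but the knock-in alone can label so poorly that even the polymerase II C-terminal domain goes undetected. Your processing factors could vanish with it.

So express additional tagged CDK12-AS in the knock-in before harvesting. Confirm the higher level by immunoblot, then immunoprecipitate it and probe for cyclin K.

Prepare at least two batches of nuclei, each about 1 mg protein. Resuspend each in 2 mL of 10 mM HEPES pH 7.4, 10 mM KCl, 2 mM MgCl₂, 0.5 mM MnCl₂ and protease inhibitors, with 100 µM analog and no ATP or GTP. Rotate for two hours at 30°C. Include wild-type nuclei with analog and overexpressing nuclei with ordinary ATP. Alkylate aliquots, blot for thiophosphate ester, and submit once specific labeling clearly exceeds that of the knock-in alone.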